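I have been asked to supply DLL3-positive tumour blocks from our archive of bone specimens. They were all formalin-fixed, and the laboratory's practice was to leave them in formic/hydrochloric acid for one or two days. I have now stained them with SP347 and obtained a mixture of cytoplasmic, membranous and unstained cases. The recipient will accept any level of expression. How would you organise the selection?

Lengthy strong-acid treatment can create SP347 staining as well as diminish it, so even an "any expression" rule can admit negative tumours.

1. Confirm each block's exposure and read cytoplasm and membrane separately.

2. Supply blocks with granular cytoplasmic staining, the typical genuine pattern.

3. Hold membranous-only blocks as "indeterminate, possible decalcification artefact", regardless of extent. They may have lost true signal, so avoid calling them negative.

4. Resolve them on undecalcified tissue, preferably from the same lesion.

Only sparse cell-line evidence exists, so test known negative material in your own acid bath too.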